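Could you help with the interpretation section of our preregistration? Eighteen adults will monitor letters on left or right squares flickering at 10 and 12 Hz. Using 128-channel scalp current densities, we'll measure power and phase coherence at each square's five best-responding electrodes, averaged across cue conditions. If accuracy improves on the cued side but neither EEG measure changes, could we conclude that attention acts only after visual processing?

Your inference runs from no change at a signal's maximum to no change anywhere. It relies on all locations rising and falling together. When a pattern alters its shape, the maximum can hold steady while weaker regions change considerably.

Your five electrodes will most likely be contralateral to their square, and both measures come from them, so the two could miss an effect for the same reason. You would then credit a later stage with something that was visible in the flicker response all along. Averaging across cues makes the selection noncircular without making it complete.

So that conclusion would not follow. Attention effects on power and coherence can appear ipsilateral to a flickering stimulus whose response peaks contralaterally. The response may broaden, though this remains untested, and in other cases the gain is contralateral.

Preregister a cluster-based permutation test of attended versus unattended maps over the entire scalp. Threshold paired t-values at p < .05, sum same-sign neighbours, and compare against the largest absolute sums from at least 1,000 random sign flips of participants' whole difference maps. Correct for two tags and two measures. If an ipsilateral cluster emerges, inspect adjacent frequency bins, because spontaneous alpha is also stronger on the attended side. An effect driven by your squares should peak narrowly at the tag.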